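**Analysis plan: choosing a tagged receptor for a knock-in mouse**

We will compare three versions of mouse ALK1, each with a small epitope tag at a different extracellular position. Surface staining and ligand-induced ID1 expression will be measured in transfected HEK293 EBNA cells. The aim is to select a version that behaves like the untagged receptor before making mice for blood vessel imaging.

We will require confirmation in endothelial cells before accepting any tag. An altered receptor can pass in a production line yet fail a reporter assay elsewhere, which warrants checking these constructs.

Both lines will receive three DNA doses, with reporter, ligand, timing and serum matched. Transfection-normalised activity will be (tagged − empty vector)/(untagged − empty vector) within each line and dose. Endothelial results will prevail if only EBNA passes a construct throughout, and any conditions revealing a defect in EBNA will become standard. We will advance a construct that passes in both lines while a binding-defective control fails.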